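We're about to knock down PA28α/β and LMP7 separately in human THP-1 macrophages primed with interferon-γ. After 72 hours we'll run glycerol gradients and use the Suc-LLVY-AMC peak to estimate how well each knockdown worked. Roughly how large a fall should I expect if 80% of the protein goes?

Converting protein lost into signal lost requires that the signal depend on that protein alone. When it comes from a family of complexes with exchangeable pieces, the others can hide the gap.

Your cells have 19S caps as well as PA28, and can make β5 as well as LMP7. Mouse macrophages can keep nearly their whole peak without PA28, perhaps thanks to 19S. After LMP7 removal, labs variously see less, equal or more cleavage, and no one knows why. I'd suspect that a good THP-1 knockdown could look ineffective, but those mixed findings may not transfer.

So don't count on any fall, or use it to grade either knockdown. Measure efficiency by blotting each lysate for both PA28 and LMP7. To find out what activity does in your preparation, compare parental cells with a knockout of each, in replicate, remembering that brief, partial depletion may behave differently.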